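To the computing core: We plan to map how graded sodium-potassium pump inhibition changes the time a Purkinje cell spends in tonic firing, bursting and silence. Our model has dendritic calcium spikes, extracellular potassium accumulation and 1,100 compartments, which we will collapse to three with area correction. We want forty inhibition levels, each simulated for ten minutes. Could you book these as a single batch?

We suggest two bookings, with a calibration session first. Your reduction shrinks the gap between two regions that can each fire, and that can delete a whole mode of activity even when area is right, probably by coupling them too tightly.

In pyramidal models the casualty can be bursting. With a Purkinje soma so close to its excitable dendrites, expect it to be tonic firing. Your uninhibited control would already lack a tonic phase, so the batch could not show how inhibition shortens it.

Use the first session to put the distance back, since added dendritic load won't repair this. Place an active coupling cylinder, about 400 µm long and 3 µm across, between the soma and three collapsed dendritic cylinders. Those dimensions come from one hand-tuned model, so adjust them at your axial resistivity until all three modes match, recomputing the area factor as you go. Start the potassium accumulation coefficient at its original value divided by that factor, then fit tonic duration. Release the batch once progressive pump block gives continuous bursting and then depolarization block in both models.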